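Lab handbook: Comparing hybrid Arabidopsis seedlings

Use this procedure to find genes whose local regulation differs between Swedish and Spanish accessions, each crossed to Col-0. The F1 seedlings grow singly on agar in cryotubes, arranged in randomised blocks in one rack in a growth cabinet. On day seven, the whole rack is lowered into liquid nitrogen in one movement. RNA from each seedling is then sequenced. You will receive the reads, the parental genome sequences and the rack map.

Collection order matters when living samples are taken over a stretch of time. Two alleles can respond differently to light, temperature or the clock, so groups harvested consecutively can differ in ratio for that reason alone. Here every seedling freezes together. There is no collection order to interleave or model, and the standard comparison is appropriate.

1. Identify SNPs in the parental DNA and phase them against Col-0. Calling them from RNA would miss alleles that are barely expressed.

2. Swap the alleles in each read, remap it, and drop it if its placement changes. Otherwise reads resembling the reference gain an advantage.

3. In each seedling, retain SNPs with both alleles present, ten or more reads, and an absolute log2 ratio under two. This removes unreliable sites, at the price of some real, extreme imbalances.

4. Count each assignable read once per gene, so that reads spanning several SNPs do not inflate the evidence.

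5. Inspect the counts. Log ratios should fall roughly symmetrically around zero in each sample, vary more than counting noise predicts, and agree best among siblings sharing haplotypes. Failures suggest trouble with mapping, counting or labels.

6. For each gene, fit log2(accession count/Col-0 count) = population + block, with precision weights. The weights reduce the influence of noisy ratios, and block accounts for location in the rack. Average replicate seedlings of an accession, or include accession as a random effect, because they are not independent samples of the population.

7. Test the population term and control the false discovery rate, since thousands of genes are being examined. Give effect sizes with the gene list.

Describe the resulting differences as evidence of cis-regulatory divergence in seven-day seedlings under these cabinet conditions. Showing that they help plants in Sweden or Spain takes separate experiments.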